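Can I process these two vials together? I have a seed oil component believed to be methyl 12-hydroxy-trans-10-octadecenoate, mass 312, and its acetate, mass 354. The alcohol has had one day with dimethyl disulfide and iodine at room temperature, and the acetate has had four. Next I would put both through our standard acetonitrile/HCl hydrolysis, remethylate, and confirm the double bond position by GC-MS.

Your C12 oxygen is directly beside the double bond, which makes that hydrolysis costly. The alcohol vial should currently contain mainly the normal bis(methylthio) adduct, mass 406. Acid would destroy it and leave chiefly allylic thioethers, so analyze it unhydrolyzed.

The acetate vial should already contain mostly those thioethers, two positional isomers of mass 342, with less tris(methylthio) material at 436 despite the long incubation. Look for m/z 171 and 257. These identify the C10 to C12 unit but cannot tell you which two carbons were originally doubly bonded.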